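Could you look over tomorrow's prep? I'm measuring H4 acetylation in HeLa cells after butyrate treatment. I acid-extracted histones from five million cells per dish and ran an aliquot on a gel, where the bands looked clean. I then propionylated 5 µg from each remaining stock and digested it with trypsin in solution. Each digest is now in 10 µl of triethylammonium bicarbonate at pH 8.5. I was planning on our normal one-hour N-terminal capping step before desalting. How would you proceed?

Keep your normal plan. The standard phenyl isocyanate (PIC) recipe falls short when peptides are extracted from gel pieces, which is when I'd use 5% stock for 90 minutes. Your gel only checked an aliquot, and the histones you're measuring were digested in solution.

In the fume hood, add 3 µl of fresh 1% (v/v) PIC in acetonitrile to each tube. Give them 60 minutes at 37 °C, then acidify, dilute, and desalt as usual. There's no evidence that clean digests like yours need anything stronger.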